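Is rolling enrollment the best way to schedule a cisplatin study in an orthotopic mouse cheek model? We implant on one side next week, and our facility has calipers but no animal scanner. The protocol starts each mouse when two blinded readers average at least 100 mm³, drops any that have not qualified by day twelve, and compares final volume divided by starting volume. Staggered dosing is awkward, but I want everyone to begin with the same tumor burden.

That trigger will not give you equal burdens. An early cheek tumor lies within muscle that gets measured along with it, so a mouse can reach 100 mm³ while carrying almost nothing. Both readers share this bias, whether blinded or not.

With your equipment, choose one day after implantation in advance and randomize every mouse then. Remove the day-twelve exclusion and the final-to-starting ratio, since both depend on unreliable small readings. Compare absolute volumes on a later date, or time to a large size within your humane limits. Conceal earlier measurements as well as treatment from the readers, because expecting growth makes shrinkage easy to miss.

If matched burden is essential, borrow access to CT. Software can mirror the head, subtract the normal cheek, and total what remains. You can then randomize among mice of similar imaged size and calculate ratios between scans, provided the baselines clearly exceed rescan error.

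The fixed-day design follows from reasoning and has not been validated, and your background reading may differ. To gauge it, slip some coded, unimplanted mice into a measuring session.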